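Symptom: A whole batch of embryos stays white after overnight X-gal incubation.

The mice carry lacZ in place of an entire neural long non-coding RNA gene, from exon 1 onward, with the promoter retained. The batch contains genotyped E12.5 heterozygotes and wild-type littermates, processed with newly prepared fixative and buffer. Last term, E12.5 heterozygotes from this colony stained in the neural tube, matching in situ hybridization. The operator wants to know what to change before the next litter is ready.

A blue embryo requires both an allele that makes the enzyme and a procedure that preserves and detects its activity. The allele deserves suspicion when it has never been validated or resembles a known failure. Near-complete replacement of Hotair from exon 1, for example, yields a knockout phenotype without a working reporter. Direct evidence for that problem is confined to one locus.

Here, the same allele has already matched the endogenous RNA at the same age. Its design is therefore capable of reporting, and ordinary staining checks are the right response.

1. Review the new solutions first, since they are what changed. Confirm the fixative concentration and fixation time against the protocol that worked, because overfixation inactivates beta-galactosidase.

2. Measure the buffer pH and confirm that magnesium chloride, ferricyanide, ferrocyanide and detergents were added. Replace the X-gal stock if its age or storage is doubtful.

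3. Check the embryo stage and repeat the genotyping, to exclude a mistimed mating or swapped tubes.

4. Stain about five fresh heterozygotes for up to 24 hours. Process wild-type littermates and embryos from another proven lacZ line in the same solutions, so that background and reagent failure can both be recognized.

5. Read the positive control first. If it is white, the fault remains in the procedure. If it is blue and the heterozygotes regain their neural tube pattern, resume the experiment.

6. If only the positive control stains, verify the identity of the breeders and check the endogenous RNA in wild types of the same stage.

Record the white batch as a failed run, and draw no conclusion about expression from it. There is no reason to rebuild this line with an exon 2 insertion, because its own staining record already establishes that it works.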